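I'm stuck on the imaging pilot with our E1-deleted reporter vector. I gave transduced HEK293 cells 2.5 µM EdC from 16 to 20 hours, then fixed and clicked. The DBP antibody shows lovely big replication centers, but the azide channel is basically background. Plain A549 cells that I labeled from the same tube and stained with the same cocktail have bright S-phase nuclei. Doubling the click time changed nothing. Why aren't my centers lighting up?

EdC labels adenoviral DNA poorly in HEK293 cells, possibly because their kinases barely activate it, so A549 only validates the reagents. Better clicking can't reveal missing label.

Switch to 50 µM 5-vinyl-2′-deoxyuridine (VdU) from 16 to 20 hours. Fix, permeabilize, stain DBP in far-red, then apply fresh 50 µM acridine orange-6-methyl-tetrazine (AO-6MT) in PBS for four hours at 37°C, without copper. It intercalates into DNA, reacting much faster than ordinary tetrazine dyes. Signal should coincide with DBP and exceed a transduced, stained no-VdU control, especially with a GFP reporter, which overlaps acridine orange.

Label uninfected HEK293 cells too. If only they light up, suspect timing, since DBP centers can outlast peak synthesis. Try 12 to 16 hours.

Meanwhile, check DBP-negative cells on your existing slide, where a lack of S-phase nuclei would point to the cell line. You could also try EdU at 2.5 and 10 µM in fresh medium without added nucleosides, though it may fail too.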